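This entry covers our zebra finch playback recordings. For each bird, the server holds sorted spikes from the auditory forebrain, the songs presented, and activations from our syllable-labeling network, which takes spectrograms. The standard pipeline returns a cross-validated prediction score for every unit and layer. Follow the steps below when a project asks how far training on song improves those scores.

1. Create the control by calling the model constructor with default initialization and no checkpoint. Do not scramble trained weights for this purpose. Scrambling can erase song information that fresh weights pass along, making training look more valuable than it is.

2. Leave normalization statistics at their defaults, retain fixed preprocessing, and repeat over several seeds. This keeps learning out of the control and shows chance variation.

3. Run the pipeline on the input spectrogram itself, with unchanged lags. Early control layers should score close to it because they carry nearly the same information. If they score far lower, check for silent or saturated units before continuing.

4. Choose a separate acoustic baseline on validation songs, trying both log-mel and cochleagram features. Uncompressed amplitudes are too easy to beat.

5. Record trained minus control beside that baseline, so readers can judge both the gain and the overall performance.

6. List any gap between fresh and scrambled networks separately, because it reflects the choice of control. The evidence for this gap is narrow and comes from monkeys, so measure it for our birds.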